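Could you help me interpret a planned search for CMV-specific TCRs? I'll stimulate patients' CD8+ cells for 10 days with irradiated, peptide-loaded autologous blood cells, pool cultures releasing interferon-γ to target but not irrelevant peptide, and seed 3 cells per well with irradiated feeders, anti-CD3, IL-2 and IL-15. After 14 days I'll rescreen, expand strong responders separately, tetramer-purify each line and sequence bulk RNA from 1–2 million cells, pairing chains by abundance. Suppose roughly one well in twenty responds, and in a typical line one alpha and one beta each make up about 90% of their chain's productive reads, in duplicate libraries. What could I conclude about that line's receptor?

A T-cell clone normally expresses one beta chain and one or sometimes two productive alphas, so pairing by abundance works when one clone dominates. Three cells per well could give mixed lines, but with only one well in twenty responding, roughly 2–3% of positive wells should contain a second specific clone. Tetramer purification then removes most bystanders. Moreover, if each leading chain represents about 90% of cells, at least roughly 80% must carry both, assuming comparable expression per cell.

You can conclude that the line is dominated by one clone, and that this alpha and beta very probably form its CMV peptide-specific receptor. That is the pair to clone and express.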